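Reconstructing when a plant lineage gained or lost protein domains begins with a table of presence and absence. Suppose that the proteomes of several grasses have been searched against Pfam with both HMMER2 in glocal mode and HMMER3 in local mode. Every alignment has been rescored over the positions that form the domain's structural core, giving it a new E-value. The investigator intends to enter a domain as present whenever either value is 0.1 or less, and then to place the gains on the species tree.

Calibrate each program before filling the table, or false hits will become apparent gains. Although dropping loop penalties might seem to flatter HMMER2, expect roughly four fifths of HMMER3's reported wrong-superfamily hits to pass 0.1, against half of HMMER2's. Search and rescore proteins of known superfamily, then find each program's core E-value cutoff that admits your chosen fraction, say 1%, of its wrong hits. HMMER3's will probably be 100 to 1,000 times stricter. Evidence for that factor is limited, so verify both cutoffs on held-out superfamilies before mapping gains.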